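Tissue processing does not treat all components equally, so a missing signal need not mean a missing substance.

In some Alzheimer's model mice, one amyloid peptide is undetectable after paraformaldehyde fixation and formic acid treatment, possibly because it is too weakly fixed. It appears in the other half of the same brain when Bouin's fixative is used. A second peptide stains well either way, giving false reassurance.

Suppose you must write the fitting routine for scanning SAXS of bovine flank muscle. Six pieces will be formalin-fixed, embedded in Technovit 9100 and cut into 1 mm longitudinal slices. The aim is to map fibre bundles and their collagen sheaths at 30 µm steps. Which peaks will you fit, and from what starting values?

Here too, two components are judged through a single preparation that may preserve them unequally.

| Role | Brain | Muscle |
|---|---|---|
| Treatment | Fixative, then acid | Resin embedding |
| Vulnerable signal | First peptide | Collagen peaks |
| Surviving signal | Second peptide | Myofilament peaks |
| False conclusion | Peptide absent | Sheaths absent |
| Control | Other hemisphere | Unembedded pieces |

The analogy cannot tell you which signal survives, and neither can toughness or behaviour in ethanol alone. On the limited evidence available, Technovit 9100 can abolish collagen peaks by an unknown mechanism. Unlike the second peptide, the survivors also change substantially: the muscle (1,0) and (1,1) peaks shift to about 1.4 times native q, so your windows must move.

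Measure an unprocessed piece and one withdrawn just before embedding. Divide the native muscle positions by 0.7, giving starts near 0.25 and 0.43 nm⁻¹. Refine these on summed equatorial sectors, then fit two loosely bounded Gaussians plus background per pixel. Include collagen only if summed meridional profiles show peaks at q = 2πn/D, with D near 64–67 nm. Otherwise, map the sheaths in formalin-only tissue.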